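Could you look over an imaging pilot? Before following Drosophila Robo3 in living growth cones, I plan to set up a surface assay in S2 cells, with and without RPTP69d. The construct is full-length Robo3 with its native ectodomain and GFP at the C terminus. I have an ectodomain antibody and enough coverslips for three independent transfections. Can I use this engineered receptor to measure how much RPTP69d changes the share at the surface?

Yes, this construct suits the job. The engineered Robo3 that causes trouble is the one whose FNIII domains have been exchanged for Frazzled's in an attempt to stop shedding. In culture, that chimera gives the usual cleavage pattern but loses detectable RPTP69d binding and the rise at the surface. Yours retains the whole native ectodomain, with the tag on the cytoplasmic side, so that concern does not apply.

Transfect the same amount of Robo3-GFP with either RPTP69d or empty vector, keeping total DNA constant. Stain live cells in the cold without detergent, so that the antibody reaches only exposed receptor, and then wash and fix. Include untransfected cells for background, and image everything at identical settings below saturation.

For each cell, subtract background in both channels and divide antibody signal by total GFP. This corrects for differences in expression from cell to cell. Average within each transfection and compare the conditions across your three replicates, expecting a higher ratio with RPTP69d. Go ahead with the pilot using the construct you have.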